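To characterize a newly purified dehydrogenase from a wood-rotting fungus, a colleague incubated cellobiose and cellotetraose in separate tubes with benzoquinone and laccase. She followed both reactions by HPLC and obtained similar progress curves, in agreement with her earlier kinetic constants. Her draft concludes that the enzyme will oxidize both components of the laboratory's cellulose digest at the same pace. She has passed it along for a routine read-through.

The two sugars never shared a tube, yet the conclusion concerns a digest in which they compete. Alone and near saturation, a sugar reacts at a pace set mainly by turnover or acceptor supply, which says little about how well it competes. Her constants do not close the gap, because short assays can underestimate the preference for longer chains in a prolonged mixed reaction. That behavior is documented too narrowly to assume for her enzyme, so it needs checking.

I would request triplicate equimolar mixtures under the digest's reaction conditions, doubling both enzymes if total reducing ends double. She should take several samples while both sugars remain and measure both sugars and both acids against individual standards. With f as the fraction oxidized, ln(1 − f of cellotetraose)/ln(1 − f of cellobiose) gives the selectivity to compare with her kcat/KM ratio, including both errors. A value near one would support her claim. A clearly higher value means cellotetraose is favored, provided each sugar and its acid sum to a constant. Otherwise, hydrolase contamination could explain the loss.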